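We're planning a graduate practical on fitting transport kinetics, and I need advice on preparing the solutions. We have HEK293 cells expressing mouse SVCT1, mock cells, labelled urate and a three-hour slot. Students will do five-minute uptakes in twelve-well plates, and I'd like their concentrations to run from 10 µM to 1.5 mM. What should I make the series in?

Your top concentration sets up a conflict between a medium that suits cells and one that dissolves the substrate. People tend to settle such conflicts at the desk, assuming that an unphysiological medium must cost most of the activity. Yet solution chemistry only tells you which species are present. It cannot tell you how a particular protein performs during a brief exposure.

Millimolar urate is difficult to dissolve near neutrality and manageable at pH 10. Since about half is then dianion, and alkali sounds harsh, you might expect less than half the signal and stay neutral. Your students could then mistake a solubility ceiling for transporter saturation.

SVCT1 happens to transport urate at roughly its full neutral rate during five minutes at pH 10. This is an unexplained observation with limited replication, so rehearse it before the class.

Prepare Krebs–Ringer at pH 7.4 and a sodium-matched version at pH 10 containing 20 mM CAPS. Keep your usual buffering agent for the neutral one, where CAPS is nearly useless. Compare mock-subtracted clearance of 10 µM labelled urate, checking cell integrity and linearity with time. If the clearances agree, make the entire class series at pH 10. Have the students multiply clearance by concentration and fit v = Vmax × S/(Km + S), with no deduction for the dianion and with the pH written beside their constants.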